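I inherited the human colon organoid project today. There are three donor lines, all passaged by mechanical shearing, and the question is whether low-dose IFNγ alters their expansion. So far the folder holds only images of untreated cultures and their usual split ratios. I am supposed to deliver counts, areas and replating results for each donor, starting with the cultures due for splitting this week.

I need to decide first when the cytokine goes in. Adding it at plating would save a medium change, but sheared fragments are damaged tissue. In mouse small-intestinal organoids, even 0.25 ng/mL impairs establishment when given immediately, though it is tolerated after 90 minutes of recovery. If human fragments share that sensitivity, I would be reporting early losses as poor expansion. Normalizing to vehicle would leave the error in place, since the damage changes the response to IFNγ.

I cannot assume the mouse interval transfers, so I will establish my own.

1. For each donor, I will pool fragments, log the shearing time and seed about 100 per 30 µL dome.
2. In a pilot, I will start 0.25 ng/mL IFNγ immediately, at 90 minutes or at 24 hours, each with a matched vehicle. Waiting wells get our usual human medium without cytokine. I will avoid 5 ng/mL, which can harm human colon organoids even after recovery.
3. On day 6, I will calculate establishment as viable organoids divided by fragments seeded. Loss only in the earliest arms points to injury. If every delay shows loss, I will extend the rest or reduce the dose.
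4. For the main run, I will use a delay that leaves establishment intact, hold it constant across wells and count organoids before treating.
5. I will refresh treatment after two days and withdraw it after four. Five days can deplete stem cells in mouse cultures, so four is my provisional ceiling here.
6. Assuming a 24-hour rest works, I will record number and area on day 6, passage at equal ratios on day 7 and count three days later. Treated count divided by vehicle count gives relative growth for each donor.

I will report number and area separately, because the first mostly tells me what survived and the second tells me how much it grew.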